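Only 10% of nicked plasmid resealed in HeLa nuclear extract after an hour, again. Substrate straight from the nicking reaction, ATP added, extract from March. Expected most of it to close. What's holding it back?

My best bet is that the nicking enzyme is still on the DNA, since the substrate went in without cleanup. That is especially likely with Cas9 nickase, which stays bound for hours and hides the nick. With a conventional nicking enzyme, suspect buffer carryover or the extract first.

- Clean up the substrate to remove both protein and buffer. Use 0.5% SDS and 0.2 mg/ml proteinase K for 30 minutes at 50°C, then phenol-chloroform extract and ethanol precipitate.
- The March extract may have faded, particularly if it has been refrozen. Try an untouched aliquot or a newer batch.
- ATP disappears quickly in crude extract. Use 1 to 2 mM with about 5 mM magnesium, 20 mM phosphocreatine and 50 µg/ml creatine kinase.

To separate these in one run, compare crude and purified substrate in extract and with T4 DNA ligase, sampling at 0, 15 and 60 minutes. If purification rescues closure, carryover was responsible. If only T4 closes the purified DNA, look to the extract or reaction conditions. If neither does, remake the substrate with less enzyme and a shorter digestion, since the ends may be damaged.

Include 0.5 µg/ml ethidium bromide in the gel and buffer. Without it, resealed relaxed circles run almost with nicked ones, so you could be undercounting repair.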